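Anyone mapping a bacterial regulator's binding sites with an attached DNA-editing enzyme would assume that longer induction leaves more marks, since edits are inherited. Yet the edited fraction can peak and then fall, probably because cells with costly edits are outgrown.

A worm geneticist likewise expects a true-breeding line to retain its founder's causal mutations. But where two were needed initially, and one suffices when homozygous, a sterilising partner can disappear, probably bred out. Both cases suggest that passing generations favour the unburdened.

Exercise.

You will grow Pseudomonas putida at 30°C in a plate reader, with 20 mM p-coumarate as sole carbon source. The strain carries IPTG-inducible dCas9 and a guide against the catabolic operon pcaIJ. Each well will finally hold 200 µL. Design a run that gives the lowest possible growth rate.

Solution. Successful knockdown is itself a reproductive disadvantage, so outgrowth may enrich its failures. Strongly repressed cells correspond to the heavily edited bacteria and the worms carrying the sterilising allele. Induced during lag, they may lose out to weakly repressed sisters, making the block seem mild. This account is unproven and, unlike the others, requires no mutation.

What is known for this target is that a head start can backfire: early exponential induction can nearly halve the minimum rate reached with induction at inoculation. Dispense 180 µL of washed, uninduced cells at OD600 0.1. When ln(OD) starts rising linearly, add 20 µL of 2.5 mM IPTG, ensuring that over three doublings remain to deplete existing enzyme. Read for at least 24 hours in total, and compare sliding-window minima with wells induced from the outset.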